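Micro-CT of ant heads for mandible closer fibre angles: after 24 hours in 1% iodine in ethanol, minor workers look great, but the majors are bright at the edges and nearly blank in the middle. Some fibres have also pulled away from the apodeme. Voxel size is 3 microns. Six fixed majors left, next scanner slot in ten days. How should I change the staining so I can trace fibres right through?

The iodine most likely hasn't reached the centre, because majors have much more muscle and little stain crosses the cuticle. Give it a way in and more time.

1. Remove one major's head, clear the neck opening and cut off the antennae. If possible, add a small window away from the closer's attachments, or sacrifice one side and trace the other.
2. Keep 1% iodine, using about 5 ml per head, gently rocked in the dark at room temperature. Replace it every two days.
3. Start that head and two more today, aiming for about seven to nine days. Keep three in reserve.
4. Around day four, ask for a quick projection image, or split one head and look for a pale core. If it is pale, enlarge the openings in the others and go to 2%.
5. Rinse briefly and scan in ethanol in a sealed tube, wedged firmly.

The detached fibres probably reflect shrinkage from fixation or strong ethanol, and won't reattach. If your heads are stored in 70%, stain and scan in 70%, and make any concentration changes gradually. Measure angles from fibres that remain attached.

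Three micron voxels should suffice, since they work in your minors. Avoid switching to phosphotungstic acid now, as it penetrates much more slowly.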